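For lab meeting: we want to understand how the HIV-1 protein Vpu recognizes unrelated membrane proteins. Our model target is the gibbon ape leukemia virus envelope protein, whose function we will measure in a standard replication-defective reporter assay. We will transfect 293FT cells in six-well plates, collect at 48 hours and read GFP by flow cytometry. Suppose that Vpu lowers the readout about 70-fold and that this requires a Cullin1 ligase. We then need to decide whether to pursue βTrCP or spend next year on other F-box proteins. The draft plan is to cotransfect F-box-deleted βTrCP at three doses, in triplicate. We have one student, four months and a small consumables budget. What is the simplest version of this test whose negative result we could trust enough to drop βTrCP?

F-box-deleted βTrCP binds substrates without recruiting Cullin1, so it should restore your readout if βTrCP is required. The difficulty is interpreting a failure to do so.

Assay noise is unlikely to hide rescue, given triplicates and a 70-fold window. Redundancy between βTrCP1 and βTrCP2 would undermine a single knockdown, but a competitor occupying their shared site on Vpu should block both. General effects on reporter output can be handled by comparing each dose with and without Vpu.

The untested assumption is that the competitor actually occupies enough Vpu in your cells. Transfected Vpu may be abundant, and a small free fraction might sustain the whole effect at all three doses. A blot would show only expression. Even protection of CD4, a known βTrCP-dependent target, could mislead if the envelope needs less residual activity.

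You can avoid relying on competition by removing the binding site. The standard loss-of-function Vpu lacking its two phosphoacceptor serines cannot recruit either paralog. If it still suppresses the readout, that recruitment is dispensable. Loss of suppression is less specific, since another F-box protein might use the same site, but it would be good reason to keep βTrCP.

I would therefore replace the titration with a comparison of no Vpu, wild-type Vpu and the serine mutant, in triplicate on three separate days with total DNA held constant. Take two precautions. Use a Vpu dose below saturation, with comparable wild-type and mutant protein levels, so that excess mutant cannot mask a defect. Also confirm in parallel wells that wild type degrades CD4 and the mutant does not, measuring total rather than surface CD4.

Drop βTrCP only if the mutant spares CD4 yet suppresses the envelope about as well as wild type. Given the Cullin1 requirement, I am fairly confident that it will instead lose much of its activity and that βTrCP will remain your lead.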